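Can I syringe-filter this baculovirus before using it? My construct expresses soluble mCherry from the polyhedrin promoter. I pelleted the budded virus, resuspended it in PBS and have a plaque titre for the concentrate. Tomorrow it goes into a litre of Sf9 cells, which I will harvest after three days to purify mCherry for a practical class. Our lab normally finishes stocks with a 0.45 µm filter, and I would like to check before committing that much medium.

Best answer: Yes, filter it as usual. Filtering a concentrate is a problem when the particles must carry ready-made, free protein into cells, because that delivery can collapse while the titre hardly moves. Those preparations should be filtered before concentration and handled aseptically afterwards.

Your Sf9 cells will make their own mCherry from the viral genome over those three days, so any protein lost from the incoming particles is irrelevant. Use your 0.45 µm filter, collect into a sterile tube and choose the inoculum from the infectious titre in the normal way.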